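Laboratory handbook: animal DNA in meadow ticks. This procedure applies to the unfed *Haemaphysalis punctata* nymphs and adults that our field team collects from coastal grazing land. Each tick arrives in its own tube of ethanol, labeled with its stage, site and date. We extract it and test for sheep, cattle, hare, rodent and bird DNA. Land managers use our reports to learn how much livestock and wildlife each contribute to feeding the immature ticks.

1. **Test each extract three times, with negative controls.** So little host DNA remains that one aliquot may contain none.

2. **Enter results from nymphs as larval meals.** A questing nymph has fed at no other stage.

3. **Enter results from adults as "larval or nymphal meal, stage unresolved."** This step matters most. In *Ixodes ricinus*, the larval meal can remain detectable across two molts, roughly as often as the nymphal meal, and may be the only one found. Treating it as the latest meal credits larval hosts with feeding nymphs. Neither signal strength nor expected preference settles the stage. That takes independent evidence, such as nymphs removed from animals.

4. **Retain both hosts in a mixed adult.** Bird plus sheep may be two real meals, provided controls are clean and cross-reaction is ruled out. Investigate anything beyond two hosts in an adult or one in a nymph, as it suggests contamination or interrupted feeding.

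5. **Tabulate shares of detected meals by tick stage.** Divide a host's detections by all host detections, counting it once per tick. Missed meals remain unknown, hence the name. Do not scale down bird results for their DNA-rich blood, because richer blood is not necessarily detected better.

6. **Compare detection rates and shares between dates.** Remnants fade with time since molting, and not equally for all hosts, so an apparent seasonal switch may only reflect aging ticks.

7. **Challenge any statement about nymphal hosts.** Compute (A − fL)/(1 − f), with A the host's share in adults, L its share in questing nymphs, and f the larval fraction of adult detections. This approximates the nymphal share if cohorts and detectability are comparable. Because f is unknown, sweep it widely, omit values producing negative shares, and release only statements that survive the sweep.

8. **State the uncertainty and check it locally.** The evidence is scant, comes from another species, and varies among laboratories. Assay adults raised on a different known blood at each stage, but never use the resulting fraction as a field correction.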